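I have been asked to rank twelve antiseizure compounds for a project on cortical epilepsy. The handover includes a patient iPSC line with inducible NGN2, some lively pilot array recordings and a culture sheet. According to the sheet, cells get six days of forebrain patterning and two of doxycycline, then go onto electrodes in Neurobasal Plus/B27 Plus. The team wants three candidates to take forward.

My ranking depends on which neurons receive the drugs. Plus applied that early steers them toward posterior fates despite patterning, and they keep spiking, so I could pick winners for the wrong brain region.

I will keep the patterning but plate fresh cells in standard Neurobasal with vitamin A-free B27, introducing Plus seven days later. Before dosing, I want abundant FOXG1 and TBR1 and low HOXA1 at two weeks. Since this timing has limited validation, I will also check those markers in our line with immediate Plus and with none.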